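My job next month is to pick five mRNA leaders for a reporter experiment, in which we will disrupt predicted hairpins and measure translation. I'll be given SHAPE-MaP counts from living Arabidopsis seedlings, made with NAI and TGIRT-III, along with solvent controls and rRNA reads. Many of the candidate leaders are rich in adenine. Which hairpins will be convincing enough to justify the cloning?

The obvious move is to normalize everything together, fold each leader and choose the quietest stems. But in these data adenine's mutation rate rises least, although I would normally expect it to be among the strongest. I could end up mutating a stem that isn't there.

So I'll keep positions with at least 1,000 reads and, before normalizing, plot cumulative mutation rates for each base in treated and control samples, for every condition. Everything else depends on that plot. If adenine rises as much as the rest, I can fold as usual.

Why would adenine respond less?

Nobody knows, and the evidence for the pattern is limited. NAI might modify it less readily here, or TGIRT-III might record its adducts less often. The adenines might also really be paired or covered by protein more often, in which case a correction could erase real signal.

If I see a lag, then, I'll compare the bases at rRNA sites known to be unpaired and accessible. Normal adenine signal there points to real pairing or protection elsewhere, and I'll leave the values alone. Weak signal points to the assay, without telling me which component.

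Only in that second case will I try adjustments. If adenine still tells paired sites from unpaired ones, I'll try normalizing each base on its own. If it doesn't, I'll try dropping its folding constraints. Whether the lag actually distorts models is an open question, so either change must improve agreement with a known structure before I keep it.

Then I'll compare 50-nucleotide windows across the candidates and repeat the comparison without adenines, since window averages still carry composition.

I'll send for cloning the hairpins supported by C, G and U. Quiet adenines get a vote only if I've seen unpaired ones respond in this dataset.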